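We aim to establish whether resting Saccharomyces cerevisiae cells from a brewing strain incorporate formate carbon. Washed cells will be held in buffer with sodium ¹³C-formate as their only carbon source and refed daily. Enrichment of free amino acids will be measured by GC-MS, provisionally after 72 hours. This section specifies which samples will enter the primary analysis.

The primary time point will be set by a pilot, because extra time cannot be assumed to add label. In dense, non-growing Komagataella phaffii on formate alone, free metabolites are less labelled after three days than after one, despite refeeding. Whether brewing yeast shares this behaviour is unknown.

Duplicate labelled suspensions and unlabelled controls will be sampled at 24 and 72 hours, in each case 2 hours after a formate addition. The comparison will rest on serine, glycine and aspartate. Methionine is excluded because it stays labelled in K. phaffii and can conceal losses elsewhere.

Three rules are fixed in advance:

- If both samples resemble the controls, the pilot is inconclusive and will be repeated with earlier sampling.
- If enrichment drops by more than replicate scatter and measurement error, we will report label loss without assigning a cause, and harvest the main experiment at 24 hours.
- If clear enrichment persists or increases, we will harvest at 72 hours and copy the pilot's feeding exactly, including the addition at 70 hours.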